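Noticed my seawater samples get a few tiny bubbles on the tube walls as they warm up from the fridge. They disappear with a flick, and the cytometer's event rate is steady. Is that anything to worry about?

No, that's normal. Cold seawater holds more dissolved gas than warm seawater, so some comes out on the tube walls as the sample warms. Bubbles only matter if they get drawn into the instrument, and your steady event rate is a good sign that they aren't.

Carry on flicking the tube just before you load it, and give it a few seconds for the bubbles to rise. If you also need to resuspend the cells, a gentle inversion or brief, low-speed vortex is enough, since hard shaking puts more air in. Leave enough sample to keep the probe tip submerged for the whole run, as running a tube dry is a much easier way to get air into the system.

If the flicking becomes a nuisance with fixed samples, take out a small batch 10 to 15 minutes ahead and let it warm in the dark, then tap each tube once before running. If you're staining, the usual incubation at room temperature does much the same job. Live samples are better kept cool and run promptly, because the cells can change while they wait. There's no need to degas anything or rerun the samples you've already counted.

For an easy ongoing check, keep a plot of side scatter or fluorescence against time in your acquisition template. A good run looks like a level, even band, whereas air usually shows up as a gap, a burst of events or a sudden shift in signal. Should you ever see that, run the instrument's prime or debubble cycle, check that your beads are back in their usual position, and repeat that tube.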